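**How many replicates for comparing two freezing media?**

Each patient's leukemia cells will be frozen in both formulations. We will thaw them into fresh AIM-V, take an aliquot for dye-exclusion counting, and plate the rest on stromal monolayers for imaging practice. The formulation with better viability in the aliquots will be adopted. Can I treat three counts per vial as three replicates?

**Best answer**

No, though first it is worth checking whether your plating affects the comparison. Leukemia cells arriving on stroma in fresh serum-free medium can, for unknown reasons, detach the layer and create clumps that ruin image counts. That is why drug screens add them in medium conditioned on stroma for three days, as one third of the final volume.

To corrupt a number, however, detachment has to precede the measurement. Your aliquot leaves the tube before any cell meets stroma. The practice wells may well develop holes, but that cannot change which formulation wins.

Keep the fresh AIM-V. Average the three counts, since they only measure counting precision, and take the difference between formulations within each patient. Analyse those paired differences, with patients as your replicates.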